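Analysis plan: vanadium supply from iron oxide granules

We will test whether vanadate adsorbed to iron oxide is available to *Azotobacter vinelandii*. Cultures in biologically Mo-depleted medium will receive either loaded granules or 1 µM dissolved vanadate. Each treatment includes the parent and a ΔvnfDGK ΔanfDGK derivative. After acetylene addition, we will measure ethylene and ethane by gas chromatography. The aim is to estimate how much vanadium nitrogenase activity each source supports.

The double mutant will be analysed as an active strain. With dissolved vanadate, we expect it to make about as much ethylene as the parent, with a similar ethane/ethylene ratio near 0.6%. It retains vanadium cofactor synthesis and accumulates NifDK, which may accept FeV-co. Subtracting its signal could therefore erase a real response.

1. Background will come from cell-free vials containing the matching vanadium source and acetylene.
2. We will add a ΔnifDK strain to measure activity independent of NifDK, and immunoblot for NifDK, VnfK and VnfG. Ethane alone will not be used to assign activity to Vnf proteins.
3. Standards will cover parent-level output for every strain, and detection must reach 0.3% ethane. Mo-replete cultures will provide a reference.
4. Because granules could introduce Mo, we will measure cellular Mo by ICP-MS. Our target is below 0.7 pmol per mL at OD600 1, with each pmol accounting for roughly 0.2 nmol ethylene/min.

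The expectation for the mutant rests on limited evidence and is untested with granules. A pilot including vanadium-free cultures will precede the main experiment.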